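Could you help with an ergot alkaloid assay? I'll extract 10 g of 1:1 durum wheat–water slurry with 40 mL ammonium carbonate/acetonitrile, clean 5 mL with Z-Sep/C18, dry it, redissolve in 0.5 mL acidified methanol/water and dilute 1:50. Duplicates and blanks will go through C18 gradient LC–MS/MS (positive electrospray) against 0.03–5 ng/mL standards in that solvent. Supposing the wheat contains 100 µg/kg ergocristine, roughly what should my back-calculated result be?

Ten grams of slurry contains 5 g of wheat and hence 500 ng of ergocristine. Including the slurry water, the extract is about 45 mL at 11 ng/mL. Concentrating tenfold and diluting fiftyfold gives about 2.2 ng/mL, comfortably within the calibration range.

Co-extracted cereal compounds could alter ionisation relative to solvent standards. However, the injected solution represents only about 22 mg of wheat per mL, after Z-Sep/C18 has removed much of the lipid and before further separation on the gradient. A substantial bias would require strong co-eluting interference to survive all of this. An effect of roughly 10–20% or less is more likely.

Ergocristine can also epimerise to ergocristinine, particularly on standing in protic solvent. With prompt analysis of cool, light-protected extracts, this should be a modest loss, and summing the two epimers accounts for it.

The back-calculated result should therefore be near 100 µg/kg, with roughly 80–100 µg/kg typical after ordinary handling losses. Multiplying the measured ng/mL by 45 gives µg/kg of wheat, provided the calculation uses 5 g of wheat and 45 mL of extract.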